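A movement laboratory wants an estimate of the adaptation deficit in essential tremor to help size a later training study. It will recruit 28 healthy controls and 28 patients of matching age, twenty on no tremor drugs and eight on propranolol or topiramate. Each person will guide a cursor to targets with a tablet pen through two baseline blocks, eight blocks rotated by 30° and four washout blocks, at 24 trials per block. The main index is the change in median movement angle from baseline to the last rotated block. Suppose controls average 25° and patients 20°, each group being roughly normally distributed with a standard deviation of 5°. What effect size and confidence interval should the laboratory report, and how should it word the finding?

Let's follow the 30° error from the screen to our final number. The participant sees the cursor miss and turns some of that error into implicit recalibration and some into deliberate re-aiming, leaving the rest uncorrected. Our index adds the first two together, so it measures total compensation. That suits a training study using the same outcome, and early washout will give us a rough view of the implicit share.

Could medication reduce what is learned? Topiramate can slow cognition, and propranolol might have some effect. But to produce the whole 5° gap, the eight medicated patients would need an average deficit of 17.5°, which is implausible. Even a 3° drug effect would move the patient mean by under 1°, and we can show the twenty unmedicated patients alongside the main result.

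Next the command passes through the hand to the pen, where tremor adds directional scatter. We then take a median of 24 trials, which discards extremes, and subtract baseline, which removes stable bias. To mimic the deficit, tremor would have to push consistently 5° against the compensation, only during rotation. An oscillation with varying phase is unlikely to do that, and whatever noise survives is already in our standard deviation.

Finally we compare groups. The standard error is 5 × √(2/28), or 1.34°, with 54 degrees of freedom, and Cohen's d is 5/5, or 1.0 (Hedges' g is 0.99).

We can report: "Patients with essential tremor adapted less to a 30° visuomotor rotation than age-matched controls (20° versus 25°; difference 5.0°, 95% CI 2.3° to 7.7°; d = 1.0, 95% CI approximately 0.44 to 1.55)." We should size the later study on the portion that training might recover. Recovering half, with the same spread, would need about 64 patients per arm for 80% power at a two-sided 5% level.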